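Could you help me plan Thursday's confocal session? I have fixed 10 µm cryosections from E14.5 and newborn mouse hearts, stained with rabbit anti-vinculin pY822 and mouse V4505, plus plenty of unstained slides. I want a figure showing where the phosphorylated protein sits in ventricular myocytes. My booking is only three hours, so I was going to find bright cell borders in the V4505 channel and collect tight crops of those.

Widen those crops to whole cells. At these ages, pY822 is mainly in cytoplasmic puncta that V4505 doesn't label, possibly for conformational reasons, so following its borders would lose most of your signal.

Before Thursday, stain spare slides for pY822 with alpha-actinin and N-cadherin to define myocytes and junctions. Collect single planes, subtract background, and divide mean junctional pY822 by mean cytoplasmic pY822. Expect little overlap with V4505. Judge the puncta by whether they disappear in newborn Y822F heart or, less conclusively, after phosphatase treatment.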